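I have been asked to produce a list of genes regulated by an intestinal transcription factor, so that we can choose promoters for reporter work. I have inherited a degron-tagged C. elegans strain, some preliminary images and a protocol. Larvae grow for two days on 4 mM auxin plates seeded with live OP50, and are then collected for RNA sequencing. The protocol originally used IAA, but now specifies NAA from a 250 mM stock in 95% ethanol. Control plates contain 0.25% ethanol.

My list could fill up with hunger genes if the treated worms get less food. IAA at 4 mM holds back E. coli, and I cannot count on the change to NAA having fixed that. Both free acids, added from ethanol, tend to give poorer lawns than the potassium salt, K-NAA, added from water. The evidence is only qualitative and does not separate acid from solvent, so I need to look at our own plates.

The control is also wrong. Final ethanol is stock percentage times final auxin concentration over stock concentration, so 95 × 4 / 250 gives 1.52%, six times what the controls receive.

I will do the following before collecting any RNA.

1. I will dissolve K-NAA in water at 250 mM, keep it at 4°C and add it to agar at about 50°C, using 4 mL per liter for 1 mM or 16 mL for 4 mM.
2. I will seed plain, ethanol-only, IAA, K-NAA and K-NAA-plus-ethanol plates identically, matching ethanol at each dose, and inspect them without worms. Unequal lawns will mean lowering the dose, using K-NAA or feeding equal amounts of concentrated bacteria.
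3. Starting at 1 mM, I will image intestinal nuclei at 0, 30, 60 and 120 minutes, avoiding autofluorescent granules, and divide background-subtracted signal by the untreated mean. Only inadequate depletion justifies more auxin. Untreated worms with and without TIR1 will reveal any loss caused by the receptor alone.
4. I will pilot growth and a few candidate transcripts on both K-NAA and IAA, against plain and matched ethanol plates respectively, with untagged worms throughout. These auxins can give different phenotypes, and neither is reliably better, so a flat response on just one would settle little.

I will order sequencing once I have a condition with good depletion and comparable food.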